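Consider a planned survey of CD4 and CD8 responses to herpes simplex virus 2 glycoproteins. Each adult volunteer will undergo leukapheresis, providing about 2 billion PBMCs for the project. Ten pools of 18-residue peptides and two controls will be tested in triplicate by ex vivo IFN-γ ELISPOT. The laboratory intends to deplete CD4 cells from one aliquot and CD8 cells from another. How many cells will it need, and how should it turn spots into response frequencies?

Each spot marks a cell that secreted IFN-γ. If a fraction f of the starting PBMCs are CD8 cells that respond detectably, a CD4-depleted well prepared from N starting cells gives about f × N spots above background. The same reasoning applies to CD4 responses in a CD8-depleted well.

Each depletion discards one subset, so an aliquot serves only one assay. Filling W wells per subset therefore consumes 2 × W × N cells. Here W is 12 × 3, or 36, and N is 500,000, giving 36 million PBMCs.

The factor of two matters when a small blood sample must supply both assays. In that case, one anti-CD8 separation removes it, because CD8 cells left on M-450 Dynabeads give about the same counts as CD4-depleted PBMCs for known responses to this virus. But these volunteers will undergo leukapheresis. The whole design uses under 2% of their 2 billion cells, so saving 18 million gains nothing of importance. The intended preparation is right, and its steps follow from the arithmetic.

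1. Count out two aliquots of 20 million PBMCs, which allows some excess for pipetting.
2. Add anti-CD4 beads to one and anti-CD8 beads to the other, following the supplier's depletion instructions.
3. Apply the magnet, keep the unbound cells and discard the beads. Check depletion by flow cytometry.
4. Resuspend each preparation in 4 ml, so that 100 µl represents 500,000 starting PBMCs, and plate that volume per well.
5. Give the CD4-depleted wells 3.3 µg/ml of each peptide, since CD8 responses to 18-mers weaken at a tenth of that dose. Give the CD8-depleted wells 0.33 µg/ml, since the higher dose lowers CD4 counts. Include matched DMSO-only wells and a positive control.
6. Incubate for 24 hours, then develop and count the spots.

Subtracting the DMSO mean from each pool's mean gives net spots per 500,000 starting PBMCs, and dividing by 500,000 estimates f. Set aside 40 million cells per volunteer and proceed with the two depletions.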